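It is easy to take "insensitive to magnesium-ATP" as a fixed property of TRPM6/TRPM7 ion channels. Yet that description comes from overexpression, and native channels in mouse trophoblast stem cells are substantially inhibited. Why is unsettled, but the pattern is general: heavy expression can hide normal responses.

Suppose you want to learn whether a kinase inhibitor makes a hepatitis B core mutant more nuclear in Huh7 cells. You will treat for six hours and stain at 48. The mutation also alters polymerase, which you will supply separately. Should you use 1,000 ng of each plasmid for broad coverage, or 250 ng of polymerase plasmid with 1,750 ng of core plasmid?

| Part | Recording | Imaging |
|---|---|---|
| Abundant component | Channel | Polymerase at 1:1 |
| Response at risk | Inhibition | Nuclear shift |
| False verdict | Magnesium-ATP does nothing | The drug does nothing |

The cases need not share a mechanism. It is a separate observation that added polymerase tends to hold core in the cytoplasm, and masking of this drug's effect is only a suspicion.

Choose the second mixture, which is under the suggested 1:5 ceiling. Check that the response runs the same way without polymerase. Because wild-type core can also be nuclear, particularly early or at low levels, include it with identical dose, timing and antibody, and compare expression by immunoblot.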